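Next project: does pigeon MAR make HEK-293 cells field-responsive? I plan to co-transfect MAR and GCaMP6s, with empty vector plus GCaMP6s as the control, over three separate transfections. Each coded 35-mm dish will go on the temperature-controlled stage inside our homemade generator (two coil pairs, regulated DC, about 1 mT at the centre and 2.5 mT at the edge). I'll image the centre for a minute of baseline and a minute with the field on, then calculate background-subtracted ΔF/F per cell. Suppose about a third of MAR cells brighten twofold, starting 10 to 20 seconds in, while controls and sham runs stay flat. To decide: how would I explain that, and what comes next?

The comparison holds the reporter, illumination and coil operation constant, so an explanation must account for brightening that needs both MAR and energised coils.

One candidate is electrical stimulation from switching or ripple in the homemade generator. As a rough estimate, raising 1 mT in 10 milliseconds induces about 0.5 millivolts per metre at a radius of 1 cm, and less near the centre. That amounts to around ten nanovolts across a cell, whereas channel gating generally needs millivolts. Even much faster switching leaves a large gap, and ripple from a regulated supply is only a small fraction of the field. The empty-vector cells also experience the same fluctuations. This explanation does not hold up.

Coil heating or vibration is another candidate, since MAR expression might make cells more sensitive to either. However, the stage is temperature controlled, appreciable warming of the medium within 10 to 20 seconds is unlikely at these modest fields, and flat controls argue against a general disturbance or focus shift. A selective sensitivity remains possible, and deserves a direct check because the magnetic energy of a small iron-sulfur protein at 1 mT is far below thermal energy, leaving no obvious mechanism.

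If the result came out as described across all three transfections, the best working reading would be a MAR-dependent calcium rise evoked by the applied field of about 1 mT, in roughly a third of cells. It would not show that MAR itself is the sensor. The next experiment should use double-wound coils, running identical current with the fields adding or cancelling, while logging field and medium temperature. After that, a series of field strengths with slow ramps would define the stimulus, and a MAR expression marker and an iron-sulfur-binding mutant would test the protein's role. Calcium-free medium and store depletion would then locate the source of the calcium.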